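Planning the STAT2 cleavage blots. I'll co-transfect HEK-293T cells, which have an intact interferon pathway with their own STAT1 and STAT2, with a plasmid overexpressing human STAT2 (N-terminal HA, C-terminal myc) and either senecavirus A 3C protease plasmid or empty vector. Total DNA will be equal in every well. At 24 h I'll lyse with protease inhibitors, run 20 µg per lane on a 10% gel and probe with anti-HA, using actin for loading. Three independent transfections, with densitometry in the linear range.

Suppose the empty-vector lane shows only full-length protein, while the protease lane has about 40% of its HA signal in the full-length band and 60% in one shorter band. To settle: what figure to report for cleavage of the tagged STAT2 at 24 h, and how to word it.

The HA tag is N-terminal, so each intact molecule and each N-terminal fragment carries one epitope. With signals in the linear range, the cleaved fraction is the shorter band divided by the sum of both bands: 60/(60 + 40). This is a within-lane ratio, so actin serves only as a loading check. The absence of the shorter band with empty vector ties it to 3C expression.

Could the cells' own STAT1 and STAT2 compete for the protease enough to matter? They would have to occupy a substantial share of the enzyme. In transfected 293T cells, plasmid-driven STAT2 should far exceed the endogenous proteins, and the protease is also overexpressed and is released after each cut. Any competition would be slight, and untagged proteins give no HA signal. The ratio still describes what happened to the tagged protein in these cells, so it needs no correction.

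Calculate the percentage separately for each of the three transfections, then give the mean and standard deviation.

The figure to report is about 60% cleavage, worded as follows: "At 24 h after co-transfection with senecavirus A 3C protease, approximately 60% of the detected HA-tagged STAT2 was present as a shorter N-terminal cleavage product (fragment signal divided by total HA signal; three independent transfections). No cleavage product was detected with empty vector."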